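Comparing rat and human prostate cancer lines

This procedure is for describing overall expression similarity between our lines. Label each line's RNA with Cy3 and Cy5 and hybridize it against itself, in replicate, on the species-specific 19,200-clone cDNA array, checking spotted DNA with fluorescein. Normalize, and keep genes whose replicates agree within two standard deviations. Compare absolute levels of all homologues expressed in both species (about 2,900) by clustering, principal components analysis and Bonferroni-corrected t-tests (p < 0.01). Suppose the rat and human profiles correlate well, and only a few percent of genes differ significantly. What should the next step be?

Because each RNA is hybridized against itself, the dye ratios measure technical consistency, and the comparison between lines rests on normalized spot intensities. Those come from different rat and human clones, whose length, sequence and spotted amount all affect signal. Could using two arrays have produced the apparent similarity?

For that to happen, probe effects would have to agree between homologues and dominate the signal. Some properties, such as GC content, are partly shared, but differences between separately made clones mostly add gene-specific error. That tends to weaken the correlation and create apparent differences. The fluorescein check and replicate filter also guard against poor spots. Good agreement across about 2,900 homologues despite the separate arrays is therefore reasonable evidence of broadly similar expression, which is all that this procedure sets out to describe.

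The correlation and the size of the differences should carry that description, since a Bonferroni threshold is strict and the significant few percent count only the clearest differences.

The next step is to **report that the rat and human lines have broadly similar profiles across the homologues expressed in both**. Give the correlation coefficients and a scatter plot of log intensities, show the clustering and principal components plots, and list the significant genes with their fold differences as candidate exceptions. No further experiment is needed for that summary.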